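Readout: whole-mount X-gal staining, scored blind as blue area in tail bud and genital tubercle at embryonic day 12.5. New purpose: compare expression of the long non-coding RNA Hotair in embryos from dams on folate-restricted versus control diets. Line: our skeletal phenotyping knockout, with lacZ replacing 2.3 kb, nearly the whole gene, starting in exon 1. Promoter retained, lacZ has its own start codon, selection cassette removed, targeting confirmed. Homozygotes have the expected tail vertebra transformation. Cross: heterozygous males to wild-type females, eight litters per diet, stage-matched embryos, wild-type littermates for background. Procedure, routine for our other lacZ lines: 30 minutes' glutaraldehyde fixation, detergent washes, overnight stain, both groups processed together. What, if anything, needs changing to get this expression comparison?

For this to work, blue area has to change when Hotair RNA changes, so let's follow the steps between them. Targeting is confirmed, lacZ can be translated, and there's no selection cassette to impose its own promoter. The dams are all wild type, so maternal genotype can't confound diet. Stage matching and joint processing cover developmental delay and staining batch.

What about calling this a Hotair reporter, though? The vertebral phenotype supports its use as a knockout, but doesn't show that lacZ is regulated like the RNA it replaced. You've kept the promoter and removed nearly everything else, including any regulatory sequence within those 2.3 kb. Folate restriction can alter DNA methylation, and nothing here says a response would act through the part you kept. The transcript is different too, so any change in Hotair processing or stability would be missed. The embryos do have an intact maternal copy, but X-gal can't see it.

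So Hotair could change while the staining stays the same, or the altered allele could respond in a way the normal one doesn't. Even a perfect anatomical pattern on the control diet wouldn't settle that.

Could adjusting the stain help? Overnight development risks saturation, and area mostly tells you where a stable enzyme is present, so a twofold change within the same territory might be invisible. A shorter stain could improve that, but it wouldn't restore the missing sequence. We need to measure the RNA itself, and your cross already supplies the material, since about half the embryos have two intact copies.

I'd keep the diets, cross and stage matching, and change the primary readout to RT-qPCR for endogenous Hotair in tail buds and genital tubercles dissected from unfixed wild-type littermates, with litter as the unit of comparison. Use reference genes checked for stability across the diets, and include no-reverse-transcriptase controls, because genomic DNA can distort the signal from a scarce transcript.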